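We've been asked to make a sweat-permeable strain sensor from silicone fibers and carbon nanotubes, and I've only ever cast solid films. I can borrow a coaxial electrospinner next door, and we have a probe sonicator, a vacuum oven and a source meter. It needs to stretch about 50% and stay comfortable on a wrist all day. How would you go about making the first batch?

Make the porous silicone mat first, then coat it with nanotubes.

1. Spin a 10:1 Sylgard 184 core at about 0.3 mL/h inside 10 wt% high molecular weight PVP in ethanol at 1 mL/h, starting at 15 kV and 15 cm.
2. Cure at 100 °C for two hours, then wash out the PVP with ethanol. If fibers merge, heat the collector.
3. Sonicate nanotubes in isopropanol at 1 mg/mL, on ice under extraction.
4. Dip and dry until resistance reaches a few kilohms, then vacuum dry at 60 °C.
5. Attach conductive thread and sandwich between uncoated mats, sealing only the edges so sweat vapor escapes.
6. Precycle to 60% strain to reduce drift, then calibrate to 50%.

Before wrist trials, check nanotube rub-off and water loss from a mat-covered cup.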